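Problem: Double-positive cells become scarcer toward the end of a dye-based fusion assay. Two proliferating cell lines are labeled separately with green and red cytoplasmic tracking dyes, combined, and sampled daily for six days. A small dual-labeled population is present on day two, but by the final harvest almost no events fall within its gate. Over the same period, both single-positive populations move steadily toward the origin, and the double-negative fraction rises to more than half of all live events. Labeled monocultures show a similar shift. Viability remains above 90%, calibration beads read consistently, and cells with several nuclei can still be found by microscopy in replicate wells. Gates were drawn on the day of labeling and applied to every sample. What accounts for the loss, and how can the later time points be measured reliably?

The loss is best explained by dye dilution. Each division roughly halves the dye per cell, so all populations, including hybrids, drift out of gates drawn on day zero. The matching shift in monocultures supports this, while stable beads and high viability argue against instrument drift and death. The multinucleated cells suggest that hybrids persist, although failed cytokinesis can also produce them.

For existing data, redraw gates for each day using that day's labeled monocultures and unstained cells, if available. This only works while the labeled cells remain distinguishable from autofluorescence. With over half the events double negative, the last samples may be unrecoverable and should not be read as reduced fusion.

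For reliable late measurements, give each line a stable genetic label, such as H2B-GFP and H2B-mCherry, which is replenished as cells grow. A Cre-activated reporter is better if hybrid descendants must be tracked. Include singlet gating, a control mixed at harvest and imaging at each time point.

If dyes must be used, titrate to the brightest nontoxic dose and restrict the assay to the period when monocultures remain well resolved, often about three days. Even with stable labels, report absolute hybrid counts as well as percentages, because faster-growing parental cells can dilute a surviving hybrid population.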